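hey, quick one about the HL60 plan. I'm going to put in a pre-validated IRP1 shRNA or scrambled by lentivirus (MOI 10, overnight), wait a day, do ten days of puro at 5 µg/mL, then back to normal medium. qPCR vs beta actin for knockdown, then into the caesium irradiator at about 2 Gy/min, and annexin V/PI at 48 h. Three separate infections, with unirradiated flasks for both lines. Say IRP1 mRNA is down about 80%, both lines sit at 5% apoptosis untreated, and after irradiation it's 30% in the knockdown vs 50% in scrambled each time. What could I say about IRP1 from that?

The main thing I'd weigh is that all three infections use one hairpin, so an off-target effect would repeat just as faithfully as an IRP1 effect. Pre-validation and 80% knockdown make IRP1 the likelier explanation, but they don't prove specificity.

Selection could also leave you with unusually hardy cells. However, both lines get the same virus dose and puromycin, the baselines match, and three separate pools make a lucky resistant clone very unlikely.

Finally, HL60 cells lack p53 and often die after a G2 arrest, so a 48-hour reading can reflect slower death as well as less death. That limits claims about long-term survival, but the difference at that time is still real.

You could say that IRP1 knockdown with this shRNA reduces radiation-induced apoptosis in HL60 cells at 48 hours, from 45 to 25 percentage points above baseline, or by about 44%. That supports IRP1 contributing to the apoptotic response at your dose. A second hairpin or rescue would firm up the attribution, and you'd need a clonogenic assay to claim lasting radioresistance. The result doesn't yet tell you whether iron handling is the mechanism.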